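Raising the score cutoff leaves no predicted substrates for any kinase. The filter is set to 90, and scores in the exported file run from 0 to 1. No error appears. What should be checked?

This is almost certainly a scale mismatch, since no score between 0 and 1 can pass 90. Check what the column represents in the tool's documentation.

- If it is a percentile stored as a fraction, use 0.9.
- If it is a probability or raw score, 0.9 may be far stricter than the 90th percentile. Export the percentile column or use the tool's recommended cutoff. Failing that, keep each kinase's top 10% across all measured sites.
- If it is a p-value, smaller is better and the filter needs reversing.

Afterwards, count the substrates per kinase and confirm that a few known ones survive.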